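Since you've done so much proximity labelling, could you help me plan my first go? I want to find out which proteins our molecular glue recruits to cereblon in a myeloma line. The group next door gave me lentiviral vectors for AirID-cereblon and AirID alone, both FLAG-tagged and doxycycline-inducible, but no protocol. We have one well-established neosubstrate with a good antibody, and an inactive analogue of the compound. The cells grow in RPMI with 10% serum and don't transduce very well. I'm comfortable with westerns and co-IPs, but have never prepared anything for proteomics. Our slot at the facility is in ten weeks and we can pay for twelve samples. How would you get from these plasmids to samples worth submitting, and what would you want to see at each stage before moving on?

I haven't worked at a bench, but I'd make stable pools and validate with your neosubstrate.

- Weeks 1 to 4: Spinfect with concentrated virus, select and titrate doxycycline. Look for near-endogenous fusion expression and glue-induced neosubstrate degradation.
- Weeks 5 to 6: Pilot 50 µM biotin plus glue for 6 hours, adding 1 µM MLN4924 an hour earlier to block degradation. Proceed when streptavidin captures the neosubstrate with glue but not analogue.
- Weeks 7 to 9: Prepare triplicates of fusion with glue, analogue or DMSO, and AirID alone with glue, all with MLN4924. Use about 20 million cells each, wash out biotin, lyse in RIPA and wash the beads stringently. Confirm enrichment on a tenth before submitting.

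Ask the facility now about on-bead digestion and detergent-free final washes.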